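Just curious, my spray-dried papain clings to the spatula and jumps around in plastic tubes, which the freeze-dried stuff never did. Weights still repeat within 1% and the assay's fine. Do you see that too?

That sounds like ordinary static, which is very common with spray-dried powders. With weights repeating within 1% and a good assay, nothing is wrong.

Spray drying makes small, dry particles that pick up charge as they rub against the cyclone, and plastic tubes let very little of it drain away. Freeze-dried material usually comes as larger flakes, which are less easily thrown around.

If it gets annoying, use a metal spatula and an aluminium weighing boat, or put an ioniser by the balance. A brief spin before opening tubes gets powder off the lids. Do weigh it in an enclosure, since papain is a respiratory sensitiser and this form gets airborne easily.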